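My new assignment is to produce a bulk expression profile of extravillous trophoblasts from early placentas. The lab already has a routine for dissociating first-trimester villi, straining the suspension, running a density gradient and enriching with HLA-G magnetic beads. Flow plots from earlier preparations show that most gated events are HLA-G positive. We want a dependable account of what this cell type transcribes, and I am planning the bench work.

Those plots describe what fell inside a gate, whereas lysis releases RNA from everything. Villous digests contain torn pieces of syncytiotrophoblast that are dimly HLA-G positive and can end up in the bead fraction. Cytometry might exclude them or call them positive. Because each has many nuclei, even a few percent could noticeably inflate syncytial genes.

I therefore need a microscope between elution and lysis. With the sample chilled, I will add Hoechst to an aliquot and classify a few hundred objects by diameter and nuclear number. My targets are small and have one nucleus. The unwanted pieces are roughly 25–80 µm wide, with nuclei sharing a cytoplasm.

Next I will thin the suspension out in a dish, pick out the large pieces by micropipette and confirm by recounting before I wash and lyse. The picked material gives me a comparison, since CGB expression should be far lower in my cleaned cells.

How much carryover to expect is poorly established, so I will measure it each time.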